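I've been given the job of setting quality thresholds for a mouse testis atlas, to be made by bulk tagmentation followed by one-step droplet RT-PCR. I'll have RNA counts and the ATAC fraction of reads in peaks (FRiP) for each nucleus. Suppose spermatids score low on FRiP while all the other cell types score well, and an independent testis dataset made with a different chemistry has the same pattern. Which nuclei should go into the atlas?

Before drawing thresholds, I should consider whether the droplet reaction needs attention. With tagmented nuclei, pushing RNA yield through higher magnesium or longer reverse transcription can pull FRiP down. That is the reason to include decoy DNA and an adapter blocker at 4 mM MgCl₂. I would look there if FRiP sagged across cell types after a change in conditions.

This case is different. Only spermatids would be low, while their neighbors in the very same mix would be fine. The pattern would also recur in independent data that never went through our chemistry. That points to cell state, and spermatid FRiP stays lower even with those additives present. Cutting magnesium would give up RNA in pursuit of a difference that belongs to the cells.

Ordinary quality control by cell type is right, since a single cutoff could discard much of a real developmental stage. I'll assign identities from RNA, inspect FRiP and UMI distributions within each type, and remove nuclei that are poor relative to their own group. The spermatids get their own threshold, and the reaction stays as it is.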